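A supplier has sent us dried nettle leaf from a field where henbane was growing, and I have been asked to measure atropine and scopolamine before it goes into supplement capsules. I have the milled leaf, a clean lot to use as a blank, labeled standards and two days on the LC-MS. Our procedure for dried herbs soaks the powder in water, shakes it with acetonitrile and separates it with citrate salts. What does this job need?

The soak is the step I should question. Citrate holds the pH around 5 to 5.5, where both alkaloids are more than 99% protonated. If I create a water layer, they will probably favor it, and that is the layer I throw away. My peaks could shrink markedly.

I will therefore begin with 2.5 g of dry leaf, the labeled standards and 20 mL of acetonitrile alone. After vortexing and 30 minutes of shaking, I will add about 1.6 g of the citrate salt mixture, mix, centrifuge and clean up.

The case for omitting water rests on limited evidence from spiked tea, so nettle needs its own check. I will spike the clean lot before and after extraction, both with and without water, keeping the acetonitrile volume equal. Dividing the raw area of the early spike by that of the late spike gives absolute recovery. Internal standard ratios would conceal the loss. Water goes back in only if my comparison favors it.

Henbane fragments may release alkaloids less readily than a spike, so I will also check contaminated leaf against an acidified aqueous methanol extraction.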